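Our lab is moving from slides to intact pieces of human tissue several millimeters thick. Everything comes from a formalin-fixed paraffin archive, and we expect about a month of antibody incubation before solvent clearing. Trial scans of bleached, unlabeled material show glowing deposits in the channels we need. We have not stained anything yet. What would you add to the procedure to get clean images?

Add copper between bleaching and immunolabeling. Its effect will outlast your month of staining, whereas the slide habit of quenching last dims the antibody signal in cleared blocks. Wash out the peroxide, then soak the pieces in the dark for three hours in 10 mM copper sulfate with 50 mM ammonium acetate, pH 5. Follow with PBS twice for an hour and once overnight. Not every lab sees the same benefit, so compare treated and untreated pieces, with no-primary controls and unchanged imaging settings, to confirm that deposits dim and labeling survives.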